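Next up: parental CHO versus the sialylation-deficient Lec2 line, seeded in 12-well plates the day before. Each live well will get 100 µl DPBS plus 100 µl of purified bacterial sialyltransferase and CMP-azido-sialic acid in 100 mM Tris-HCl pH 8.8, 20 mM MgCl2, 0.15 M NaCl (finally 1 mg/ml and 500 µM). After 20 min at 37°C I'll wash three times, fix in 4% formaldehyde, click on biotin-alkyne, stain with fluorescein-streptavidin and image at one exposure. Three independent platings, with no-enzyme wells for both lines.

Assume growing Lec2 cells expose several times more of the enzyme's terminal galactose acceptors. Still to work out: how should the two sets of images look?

Lec2 cells transport CMP-sialic acid poorly into the Golgi, leaving surface galactose uncapped. Supplying enzyme and donor from outside bypasses that defect. Neither readily crosses the plasma membrane, so labelling should follow the number of free surface acceptors, most of which are already capped in parental cells.

Could the alkaline buffer, concentrated enzyme or azido sugar injure the cells enough to distort this? Mixing with DPBS gives 50 mM Tris and 10 mM MgCl2 at roughly physiological osmolarity, and warming should bring the pH down to roughly 8.4. CHO cells should tolerate that for 20 min. Purified protein at 1 mg/ml is a modest load, and the charged donor stays largely outside. To change the comparison, the treatment would have to strip or permeabilise the monolayer, or erase a several-fold difference in existing glycans. Such a brief, mild exposure, shared by both lines, is unlikely to do any of these.

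The no-enzyme wells should be nearly dark for both lines, with only faint background from autofluorescence, endogenous biotin and nonspecific staining. With enzyme, parental CHO should show weak surface fluorescence. At the same exposure, Lec2 should be clearly brighter in all three platings, plausibly by several-fold, with green staining over the cell surface and along the cell outlines.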